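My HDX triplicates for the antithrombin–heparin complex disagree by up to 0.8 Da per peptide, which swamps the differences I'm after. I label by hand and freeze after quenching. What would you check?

I'd first suspect variable back-exchange during freezing, thawing and injection. To check, plot each replicate's deviation from the mean for every peptide, in run order, for both free and bound antithrombin. The pattern helps separate these causes:

1. If a whole run is low, including fully exchanged loops, suspect handling. Freeze in liquid nitrogen at a fixed interval after quenching, store at −80 °C, and thaw singly with a timed routine. Keep the syringe cold and any TCEP reduction time identical. Confirm that a mock quench reaches pH 2.5, using 100 to 200 mM phosphate to hold it there.

2. If scatter is worst at short times or in partly exchanged peptides, suspect labeling time or temperature. Use a thermostatted block, one batch of D2O buffer, volumes of at least 3 to 5 µL and times of 30 seconds or more.

3. If only the complex scatters, suspect variable occupancy. Only about a third of unfractionated heparin chains carry the high-affinity pentasaccharide. Use one premixed stock and aim for over 95% occupancy after dilution. Fondaparinux is a homogeneous alternative if that site is your interest, and about 10 µM with 1 µM protein during labeling should suffice.

4. If uptake depends on the preceding injection, or envelopes have a low-mass shoulder, run a blank to check for carryover. Wash the protease column with acidic 2 M guanidine between samples.

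5. If only a few peptides misbehave, inspect their spectra for overlap or weak signal, and use the same charge state throughout.

Before repeating the study, split one labeled, quenched batch into three, then freeze and run them as usual. Disagreement puts the fault after the quench, while agreement points to labeling, quenching or complex preparation. About 0.1 to 0.2 Da standard deviation is achievable by hand.

If freezing remains troublesome, inject each sample straight after quenching, alternating free and bound. Spiking in an unstructured reporter peptide before labeling will help you spot bad runs independently.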